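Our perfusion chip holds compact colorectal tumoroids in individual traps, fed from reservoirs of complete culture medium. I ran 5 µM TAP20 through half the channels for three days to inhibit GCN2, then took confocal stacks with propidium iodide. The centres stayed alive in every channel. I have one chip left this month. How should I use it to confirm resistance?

Look at what your reservoirs contain. The routine supplement Y-27632 can prevent this killing, making resistance uninterpretable. Flush it from spheres and tubing, then feed four separate circuits: vehicle and TAP20, each with and without Y-27632. After 72 hours, compare core death within each pair, checking that withdrawal alone is harmless. Support is sparse and labs' findings vary, so let this comparison decide.

Keep the medium rich, since compact spheres generate nutrient gradients. Establish TP53 status, because the response seems to require functional p53. Test drug activity through blockade of starvation-induced ATF4. Glutamine restriction is exploratory, because inhibition may then kill or protect.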